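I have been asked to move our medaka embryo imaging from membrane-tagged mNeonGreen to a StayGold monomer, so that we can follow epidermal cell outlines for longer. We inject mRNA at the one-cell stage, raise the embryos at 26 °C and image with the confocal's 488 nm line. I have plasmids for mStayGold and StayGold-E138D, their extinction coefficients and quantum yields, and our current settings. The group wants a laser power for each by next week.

I should set each power from brightness measured in our own embryos against a red reference. The tabulated values tempt me to turn the laser down, but they omit how much protein folds, matures and persists in an animal. Even a cautious discount could leave me twofold short. In day-old zebrafish with membrane-targeted, codon-optimised mRNA, mStayGold only matches mNeonGreen, E138D is about half as bright, and mBaoJin is also dimmer. What they offer is slower bleaching.

My opening guesses are therefore unchanged power for mStayGold and double for E138D. That guidance rests on one confocal and another fish, so our ranking may differ.

I will give all constructs the same tag and codon optimisation, and co-inject each with equally tagged mScarlet3 mRNA to control for dose. At fixed settings, I will image about 20 embryos per construct, three fields each, subtract laser-off backgrounds and average green/red within embryos. B is the candidate's mean ratio divided by mNeonGreen's. Below saturation, I need our present power divided by B. Then I will confirm that the outlines look as clear as before.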